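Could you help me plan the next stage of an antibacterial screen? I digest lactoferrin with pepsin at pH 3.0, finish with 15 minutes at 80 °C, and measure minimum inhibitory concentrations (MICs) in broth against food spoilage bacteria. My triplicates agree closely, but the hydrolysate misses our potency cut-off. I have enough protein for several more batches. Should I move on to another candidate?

Retest it unheated first. Your 80 °C step can weaken such digests roughly twentyfold, affecting every replicate alike. Although lactoferricin withstands heat, your mixture's activity may rest on other components.

Divide a fresh digest in two. Heat one portion as before, and stop the other by gradually adding 1 M NaOH until it stays at pH 8.0. Match final pH and salt, then measure both MICs. The effect is thinly documented, so repeat with independent digests. A heated MIC consistently at least four times higher suggests real loss. Apply your cut-off to the unheated material.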